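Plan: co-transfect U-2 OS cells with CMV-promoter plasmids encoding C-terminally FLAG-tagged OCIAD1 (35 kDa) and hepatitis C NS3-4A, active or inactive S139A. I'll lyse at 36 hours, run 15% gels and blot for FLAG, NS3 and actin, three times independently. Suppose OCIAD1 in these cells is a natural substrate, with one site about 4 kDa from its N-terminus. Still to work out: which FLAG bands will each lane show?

I'll trace the tag first. FLAG is on the C-terminus, so a cut about 4 kDa from the N-terminus leaves it on a product of about 31 kDa. The small N-terminal piece has no tag and will be invisible. A 15% gel, run far enough, should separate 31 from 35 kDa.

Could overexpression itself produce a shorter band, through cellular proteolysis or a downstream start codon? It could, but both lanes receive the same OCIAD1 construct and a comparable transfection burden, and the proteases differ only at the catalytic serine. Such a band should therefore appear in both. To mimic cleavage, it would have to be the right size and strongly favour the active lane, which is unlikely. High expression can also force cleavage of a poor substrate, but since I am taking OCIAD1 to be a natural one, that would affect the proportion cut without changing the band positions.

I also ask whether the lanes really match apart from cleavage of OCIAD1. S139A cannot process its own NS3-4A junction, so its NS3 signal may run slightly higher and differ somewhat in intensity. Actin will not correct for differences in transfection either. These effects could alter band strength, but they cannot create a 4 kDa shift in FLAG, and comparing cleaved with total FLAG within each lane largely removes differences in substrate expression.

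I expect the S139A lane to show full-length OCIAD1-FLAG at about 35 kDa, plus roughly 1 kDa if that figure excludes the tag. The active lane should show a new band about 4 kDa lower, near 31 kDa, with a weakened full-length band. Some full-length protein will probably remain because cleavage and co-transfection need not be complete. Neither lane should show a 4 kDa FLAG band.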